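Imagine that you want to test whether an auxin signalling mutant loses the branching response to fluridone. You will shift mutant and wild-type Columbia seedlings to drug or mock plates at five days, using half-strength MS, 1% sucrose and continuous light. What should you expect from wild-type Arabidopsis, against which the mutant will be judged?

Every transferred root contains tissue made before treatment and tissue made during it. In your wild type, emerged laterals can increase on the former and decrease on the latter. Add them together and even the wild type may look unresponsive, leaving your mutant nothing to lose. Count only fresh growth and you miss the gain altogether. So dot the plate at each tip when you transfer, and four days later take counts and lengths on either side. Call the mutant altered only after comparing its response to the drug with the wild type's, zone by zone.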